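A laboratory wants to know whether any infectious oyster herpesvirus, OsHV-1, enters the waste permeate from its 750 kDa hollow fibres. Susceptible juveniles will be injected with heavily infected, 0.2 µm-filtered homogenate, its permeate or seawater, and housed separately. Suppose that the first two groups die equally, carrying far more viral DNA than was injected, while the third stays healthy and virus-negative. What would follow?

Injection injury is the obvious worry, but healthy seawater controls would exclude it. Less obviously, a strong challenge is being scored by an outcome with an upper limit, and such outcomes can hide large reductions. In a loosely similar way, and for unsettled reasons, old mouse ears can emit nearly normal sounds after losing many of the cells that produce them. Here, the membrane might retain 95% of the virus without improving survival, probably because the remainder is ample to kill.

That would mislead anyone estimating how much was removed. This laboratory, however, asks only whether any infectious virus passes. Deaths accompanied by viral multiplication answer yes, whether the permeate holds a twentieth of the virus or all of it. No dilution series is needed. The test should run as designed, and this result would establish that the permeate is infectious waste.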